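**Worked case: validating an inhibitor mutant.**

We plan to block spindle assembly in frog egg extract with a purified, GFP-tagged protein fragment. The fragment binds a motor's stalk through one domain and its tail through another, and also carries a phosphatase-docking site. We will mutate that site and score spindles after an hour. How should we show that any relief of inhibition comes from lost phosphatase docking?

Notice that the inhibitor is fastened to its target twice. An assay that accepts either of two pathways can be blind to the loss of one. Mouse nerves lacking two lidocaine-sensitive channels, for example, still release their peptide at high doses of the drug, because a separate mechanism takes over.

Recovering the complete motor could be equally uninformative. Tail binding might persist while stalk binding fails, or the reverse, leaving the phosphatase with undeserved credit. That is only a suspicion for this fragment, although Alix Bro1-V I212D does conceal a lost contact in this way when tested with full-length Gag.

Prepare tagged complete, stalk-deleted and tail-deleted motors. Pull down each with the same wild-type and mutant proteins that go into the extract, since selectivity can differ between fragments. A clean mutant should lose the phosphatase and match wild type on both deletions. If a motor contact also vanishes, leave both explanations open.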